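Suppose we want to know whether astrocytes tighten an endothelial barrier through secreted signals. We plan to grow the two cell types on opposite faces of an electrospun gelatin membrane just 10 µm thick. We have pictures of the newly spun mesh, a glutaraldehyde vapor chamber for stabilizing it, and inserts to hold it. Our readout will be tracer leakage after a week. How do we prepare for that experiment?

Spin your gelatin over a far thicker bed of polyvinylpyrrolidone fibers, around 175 µm, and crosslink the two as one. Otherwise, chamber humidity may seal the mesh, and you could mistake blocked pores for a tight barrier. Allow 90 minutes over 25% glutaraldehyde, covered, in a hood. You might expect the collapsing bed to swamp the gelatin, but it appears to absorb moisture while the gelatin stays fibrous. Mount dry, dissolve the bed, quench, and rinse. This has had little testing, so check micrographs against gelatin treated alone before seeding.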